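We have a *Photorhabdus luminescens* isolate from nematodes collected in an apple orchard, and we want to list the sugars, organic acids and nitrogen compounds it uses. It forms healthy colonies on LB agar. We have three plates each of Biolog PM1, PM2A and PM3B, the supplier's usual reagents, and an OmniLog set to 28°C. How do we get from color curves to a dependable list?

The detail that matters is the genus, because the usual inoculating fluid, IF-0a, is reported to suppress growth and respiration in *Photorhabdus*.

Color accumulates when respiring cells reduce a dye. This calls for usable carbon, usable nitrogen and a tolerable fluid. A well tests one of these only when the other two are assured, and the recipe follows from that condition.

First, every well shares the fluid, so inhibition creates false negatives across the plate. Subtracting a blank cannot restore the lost signal. Replace IF-0a with sterile, ammonium-free M9: 12.5 mM disodium phosphate, 22 mM monopotassium phosphate, 8.5 mM sodium chloride, 2 mM magnesium sulfate and 0.1 mM calcium chloride, at pH 6.8. Include 1× Dye Mix A. Vitamins are unnecessary at 28°C.

Second, carbon tests need nitrogen, and the strains examined cannot use inorganic forms. PM1 and PM2A therefore get 0.05% w/v Casamino Acids. Amino acids also supply carbon, so titrate them with and without mannose, keeping the lowest dose that colors strongly only with the sugar.

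Third, nitrogen tests need carbon without added nitrogen. PM3B therefore gets 20 mM D-mannose alone. Verify this mix with glutamine against no nitrogen, since ammonium cannot serve as a positive control.

Fourth, the inhibition rests on limited evidence. Check it beforehand by comparing the two fluids with identical dye and cell density and both supplements present. Weaker color in IF-0a then points to the base fluid.

For the run, swab 48-hour LB colonies into each mix to 85% transmittance. Dilute 0.12 mL to 12 mL per plate, a workable density that has not been optimized. Load 100 µL per well in triplicate plates, and read every 15 minutes for 48 hours.

Finally, the negative control measures color formed without the test compound. List a compound as supporting respiration only when its replicate curves consistently rise above that control.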